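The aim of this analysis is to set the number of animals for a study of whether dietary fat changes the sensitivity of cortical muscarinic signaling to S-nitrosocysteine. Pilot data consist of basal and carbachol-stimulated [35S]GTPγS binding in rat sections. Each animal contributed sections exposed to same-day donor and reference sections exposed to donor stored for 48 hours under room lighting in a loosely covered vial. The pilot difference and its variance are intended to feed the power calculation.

The pilot difference will not be used until the reference is validated. CysNO stored this way can leave almost no receptor-stimulated signal, whereas the fresh compound augments muscarinic activation. Their difference could greatly overstate donor sensitivity and lead us to enroll too few animals.

Because support for this concern is qualitative and narrow, spare sections will test identically stored donor as a separate arm beside fresh donor, pH-matched vehicle and no treatment. We will examine muscarinic, P2Y12 and adenosine A1 responses, the last being largely unaffected by fresh donor. Loss of all three will exclude the pilot reference. We will retain it only if the stored solution proves inactive.

The endpoint per animal will be net stimulation with fresh donor divided by untreated net stimulation, times 100, with basal binding measured in every arm. Its size and between-animal variance will inform the sample size.

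Attribution to S-nitrosothiol chemistry will require reversal by 1 mM dithiothreitol during labeling, agreement with fresh S-nitrosoglutathione, and no matching effect of nitroprusside or 8-bromo-cGMP. S-thiolation will remain an alternative to S-nitrosylation.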